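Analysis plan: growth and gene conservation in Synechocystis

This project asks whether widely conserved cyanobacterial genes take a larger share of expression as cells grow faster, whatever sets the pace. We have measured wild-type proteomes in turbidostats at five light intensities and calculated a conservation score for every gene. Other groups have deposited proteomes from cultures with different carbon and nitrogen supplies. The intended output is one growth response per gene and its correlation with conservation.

Growth series are produced one laboratory at a time, each with its own reactors, limitations and measurement errors. A slope from any one series, including ours, may have the wrong sign for our general question, and the conservation trend could be masked or inverted.

We will therefore use all wild-type, steady-state series covering a twofold or wider growth range, seeking dozens of conditions. Abundances will become copy fractions on one reference genome.

Each series will be fitted on its own, so that laboratory offsets cannot mimic growth effects. For genes detected in at least half its conditions, and no fewer than three, regressing ln(fraction) on growth rate will give slope k and standard error SE. Genes covered by most series will receive the value Σ(k/SE²)/Σ(1/SE²). We will report each series' weight, sign agreement and conservation trend.

We will then repeat the calculation on about 100 random condition subsets per size, at several sizes. A correlation that has not leveled off will be reported as a probable underestimate. These cutoffs are only working defaults, so we will vary them.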